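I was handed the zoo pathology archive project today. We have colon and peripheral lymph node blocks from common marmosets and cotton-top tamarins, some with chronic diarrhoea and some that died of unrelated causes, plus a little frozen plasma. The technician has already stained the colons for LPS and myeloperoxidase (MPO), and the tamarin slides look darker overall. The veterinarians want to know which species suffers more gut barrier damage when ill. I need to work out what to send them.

Staining in the lamina propria depends on what the tissue takes up, what it retains and which cells live there, as well as on what leaks in. Healthy African green monkeys can show as much LPS and MPO as some rhesus with chronic SIV, yet have intact epithelium. I don't know whether either of my species behaves that way, so darker tamarin slides cannot settle the ranking.

Above all, I need a healthy reference for each species and tissue. I'll check the records of the unrelated deaths for signs of bowel disease, and exclude autolysed blocks, where sloughing could mimic injury. Cases and references should be stained together, alongside known damaged tissue. Chronically infected rhesus would serve if I can borrow some.

For both markers, I'll average 100 × positive area / tissue area over about 9–12 fields at 200× per animal. Then I'll ask how far each sick animal lies from its own species' reference, given the scatter among healthy ones.

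I also need to see the lining itself. That means ordering claudin-3, tracing three or four stitched stretches at 100× and calculating 100 × damaged length / total length.

Polyclonal anti-E. coli will give me a second view of microbial material, since it can be sparse where LPS is plentiful. Both microbial stains should go on axillary nodes too, to show whether anything has travelled beyond the gut. Where the same animal has plasma, I'll check LPS, soluble CD14 and intestinal fatty acid-binding protein, provided the assays work in these species.

If tamarins are equally dark in health and illness, with unbroken lining and clean nodes, I'll report local containment. If either species shows a rise together with breaks and positive nodes, I'll report barrier failure and compare the species on those findings. If healthy blocks are scarce, I'll tell the veterinarians that the baseline is uncertain.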